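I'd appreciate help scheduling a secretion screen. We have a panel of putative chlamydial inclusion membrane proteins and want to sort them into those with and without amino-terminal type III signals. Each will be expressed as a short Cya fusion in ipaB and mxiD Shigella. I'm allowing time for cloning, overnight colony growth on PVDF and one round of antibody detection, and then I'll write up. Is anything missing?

Add a block of time for liquid cultures before the write-up. The colony step can establish positives, through a halo in ipaB alone, but it cannot supply your negative list. The majority of these fusions that show no halo are nevertheless secreted in broth.

Budget four gel lanes for every halo-negative construct: pellet and supernatant from ipaB, and the same from mxiD. Use exponentially growing cultures, with supernatants concentrated 25-fold relative to pellets, and detect Cya by immunoblot.

Allow time to reprobe each construct for two controls. You need cAMP receptor protein retained in the pellets to rule out broken cells, and IpaD in the ipaB supernatant to confirm active export. Keep a spare session for repeats in case a control or expression fails, or mxiD lets a fusion out.

When sorting, it is workable to compare what was released with what was expressed. Treat an empty supernatant, or the merest trace of a heavily produced fusion, as no signal detected. Move every fusion with clear release from ipaB alone to the positive list, and then write up.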